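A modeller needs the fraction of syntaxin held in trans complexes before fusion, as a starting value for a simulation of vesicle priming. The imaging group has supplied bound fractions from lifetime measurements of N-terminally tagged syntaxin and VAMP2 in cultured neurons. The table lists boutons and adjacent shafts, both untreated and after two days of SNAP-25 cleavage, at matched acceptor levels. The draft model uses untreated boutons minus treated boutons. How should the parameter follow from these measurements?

Let C be post-fusion cis binding and P be trans binding. Untreated boutons contain C + P. Shafts contain C, provided it has equilibrated and they lack docked vesicles.

Cleavage nearly removes C, but syntaxin and VAMP2 stay associated in boutons, probably as binary complexes, although this is inferred. Call that remainder R, roughly 15% and similar to or somewhat above P.

The draft therefore computes C + P − R, which mostly measures cis complexes. Use P = untreated bouton − untreated shaft instead, expecting roughly 10–14%.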